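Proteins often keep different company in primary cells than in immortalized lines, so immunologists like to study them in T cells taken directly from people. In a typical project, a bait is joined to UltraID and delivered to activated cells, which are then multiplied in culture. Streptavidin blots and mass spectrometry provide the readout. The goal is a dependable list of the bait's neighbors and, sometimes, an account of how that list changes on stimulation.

The decisive adjustment is biotin exposure. Expanded primary T cells can show no labeling after the customary 10 minutes at 50 µM, so plan for ten times the concentration and roughly 10 to 100 times the duration. Proliferating T cells have a large appetite for biotin, although competition with the ligase remains an unproven explanation.

First, validate the fusion in a cell line using the customary pulse. Then transduce the T cells to about 20%, which limits overexpression, sort the reporter-positive population, and confirm expression. Maintain them in standard medium with its usual biotin, because deprivation can induce stress and inflammation.

Next, take 500 µM for 16 hours at 37°C as the starting condition, and test both 50 and 500 µM at both 2 and 16 hours. An aqueous stock avoids the 1% DMSO that a 50 mM stock in that solvent would introduce. Give untransduced cells and a size-matched inert fusion, such as GFP-UltraID, the same treatments. Match activation states, and pair every group with an unsupplemented culture. Wash extensively before lysis, or residual biotin will compete for the beads.

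Select the smallest dose and briefest incubation that yield clear added signal and a band pattern unlike the control fusion's. Scale up only if viability, CD69 and cytokine secretion hold steady.

Overnight labeling records the entire period and may increase background. To resolve stages of activation, assign parallel cultures to consecutive windows of 2 to 3 hours. APEX is faster, but requires peroxide that these cells may not survive. Measure whole lysates to account for changing protein levels, look for established partners, and run the screen again, since hit lists can vary considerably.

These are lightly tested working values, and the separate effects of dose and time are uncertain. Other ligases and primary cell types need their own titration, while cell lines that label quickly should keep the short pulse.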